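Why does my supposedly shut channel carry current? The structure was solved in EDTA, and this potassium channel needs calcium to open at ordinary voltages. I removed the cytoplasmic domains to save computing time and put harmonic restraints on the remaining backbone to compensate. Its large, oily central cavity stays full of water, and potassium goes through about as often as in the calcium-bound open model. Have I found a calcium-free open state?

You cannot tell yet, because a closed channel can behave exactly this way under backbone restraints. Some pores never pinch shut. Their inner helices creep together, nonpolar side chains rotate toward the axis, and enough water leaves to make ion passage unfavorable. Your springs oppose the first part of that process.

Keep them for only the initial 50 ns or so. Then give both models at least 200 ns with no position restraints and no field, or longer if the water count or helix geometry is still drifting. Follow with five to ten runs each, still unrestrained, lasting about 1 µs at 300 mV in 1 M KCl. Compare net crossings per unit time.

A large drop in both hydration and current relative to the calcium-bound model indicates a non-conducting relaxed state. A couple of dozen leftover waters would not contradict that. Make sure the contraction is slight, recurs across runs, spares the open model and involves neither separated subunits nor lipid entry.

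Experience with this test covers few channels, so describe the outcome as a property of your relaxed model and check it against recordings.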